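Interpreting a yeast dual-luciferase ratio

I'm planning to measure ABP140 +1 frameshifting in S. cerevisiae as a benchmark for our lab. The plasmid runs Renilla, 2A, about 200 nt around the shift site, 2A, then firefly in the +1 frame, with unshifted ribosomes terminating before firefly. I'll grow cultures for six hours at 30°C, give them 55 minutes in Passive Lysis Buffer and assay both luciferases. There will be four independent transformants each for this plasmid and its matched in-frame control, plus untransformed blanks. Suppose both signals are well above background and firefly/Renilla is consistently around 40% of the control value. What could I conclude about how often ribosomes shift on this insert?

Renilla counts ribosomes entering the insert, while firefly counts those leaving in the +1 frame. The in-frame control sets the ratio expected if every ribosome continued, and the flanking 2A peptides largely prevent insert-encoded sequence from altering either enzyme's activity. The shared growth and lysis conditions should affect both constructs similarly.

Firefly could also come from ribosomes that terminate without shifting and then reinitiate. To matter, this would have to supply a sizeable part of a signal that is 40% of the control. Yeast reinitiation is efficient mainly after very short upstream reading frames, while initiation factors remain attached. After translation of the whole Renilla sequence it should be rare, and it would also need a suitable start codon in the firefly frame. A cryptic promoter in the insert is similarly unlikely to rival the main transcript. Either could distort a measurement near 1%, but hardly one this large, particularly at ABP140's CUU AGG C, an established, efficient shift site.

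The result would therefore support the conclusion that about 40% of ribosomes, or two in five, shift into the +1 frame on this insert under these growth conditions. That is a credible benchmark, although the rate on the full native transcript could differ somewhat.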